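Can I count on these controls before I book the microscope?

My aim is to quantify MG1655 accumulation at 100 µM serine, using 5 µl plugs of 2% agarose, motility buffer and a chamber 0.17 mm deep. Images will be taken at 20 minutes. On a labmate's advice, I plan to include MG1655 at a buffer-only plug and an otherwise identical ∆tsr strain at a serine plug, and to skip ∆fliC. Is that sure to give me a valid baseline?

Best answer: Yes, those controls work in the assay you describe. MG1655 collects strongly around a plug with that much serine and doesn't collect around buffer alone. The ∆tsr strain swims but is blind to serine, so it doesn't collect at the serine plug either. One control takes away the signal and the other takes away its detection, while both leave the cells able to swim up to the gel.

Your labmate is also right about ∆fliC. At your imaging time, those cells are missing from the area immediately around the plug. They aren't being repelled, but their scarcity makes them a misleading denominator that would boost your apparent response.

The physical reason for that space is still open. An unmixed layer of liquid is one candidate, and a thin lip of agarose keeping settled cells out of view is another. Your controls don't depend on which, if either, is correct.

Load equal cell densities, compare counts at equal distances from the edge, and use the two controls you have chosen. Go ahead and book the microscope.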